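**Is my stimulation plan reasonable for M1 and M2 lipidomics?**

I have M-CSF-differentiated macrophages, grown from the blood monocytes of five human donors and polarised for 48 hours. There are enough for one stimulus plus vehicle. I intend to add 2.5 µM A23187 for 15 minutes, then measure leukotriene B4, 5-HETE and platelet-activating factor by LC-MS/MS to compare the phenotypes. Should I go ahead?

Your cells come from human monocytes, and A23187 is an effective trigger for those analytes in human macrophages, so go ahead.

The worry about weak ionophore responses applies to polarised mouse bone marrow-derived macrophages. For broad COX and LOX profiling in those cells, 3 hours with 1% sterile-filtered Staphylococcus aureus-conditioned medium is the better starting point, although findings differ among labs and need local confirmation. That gives you no reason to switch.

Put your cells in PBS with 1 mM calcium chloride, since the ionophore needs external calcium to carry in. Add 2.5 µM A23187 for 15 minutes at 37 °C, and give the vehicle wells an equal concentration of solvent. Stop with ice-cold methanol containing deuterated standards. Use an extraction validated for all three analytes, remembering that much platelet-activating factor can stay associated with the cells.

Normalise to protein and compare phenotypes within each donor. As with any stimulation, make sure that the cells remain viable and that your targets rise over vehicle in your own hands.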